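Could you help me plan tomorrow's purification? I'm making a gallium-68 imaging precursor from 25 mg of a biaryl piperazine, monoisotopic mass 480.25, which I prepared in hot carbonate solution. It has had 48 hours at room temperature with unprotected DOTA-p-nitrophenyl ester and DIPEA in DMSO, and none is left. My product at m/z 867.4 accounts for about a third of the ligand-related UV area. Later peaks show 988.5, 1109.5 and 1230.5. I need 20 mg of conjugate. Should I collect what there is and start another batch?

Hold off on the second batch. Your three later ions are successive steps of 121 above the product, matching conjugate with one, two and three surplus p-nitrophenyl groups on DOTA. Injecting now would send all that usable material to waste.

1. Save a reference sample, and leave the DIPEA and DMSO in the vial. Removing or neutralizing the base is likely to slow the conversion.
2. Warm the reaction to 70 °C and stir for 3 hours. This is the step that recovers your yield, and your ligand's history suggests it will cope.
3. Check that 988.5, 1109.5 and 1230.5 have disappeared and that 867.4 has increased. If they survive, continue with hourly analysis unless breakdown products emerge.
4. Cool, remove the solvent and run C18 with water/acetonitrile containing 0.1% TFA. Watch 317 nm to avoid collecting p-nitrophenol.
5. Lyophilize fractions of 95% purity or better that contain neither adducts nor metal complexes.

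Don't count on tripling the yield, since the nitrophenyl groups inflate those UV areas. Weigh the isolated conjugate before deciding whether you need more.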